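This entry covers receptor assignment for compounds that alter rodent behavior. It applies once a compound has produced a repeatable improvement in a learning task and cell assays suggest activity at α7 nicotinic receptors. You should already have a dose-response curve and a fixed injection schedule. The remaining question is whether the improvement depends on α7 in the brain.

A quick test with injected methyllycaconitine can wrongly eliminate α7, because even 10 mg/kg may block under a fifth of brain receptors.

1. Start with NS-6740, since 10 mg/kg subcutaneously can almost saturate mouse brain α7.
2. Verify this locally by forebrain radioligand binding, because laboratories' results disagree. Percent occupancy equals 100 × (1 − treated/vehicle specific binding).
3. Combine near-total occupancy with a low effective compound dose, so that the compound cannot outcompete the blocker.
4. Record any unverified failure to block as inconclusive, since free receptors could explain it.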